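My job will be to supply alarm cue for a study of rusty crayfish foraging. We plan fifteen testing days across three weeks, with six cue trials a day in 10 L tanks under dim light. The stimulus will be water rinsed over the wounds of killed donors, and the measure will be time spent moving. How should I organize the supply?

My instinct is to kill a donor every morning, but only because I assume that preservation would erase the signal. That needn't follow. A detector may respond to one small feature that persists when much else is ruined. Coral algae preserved in formalin are all dead, yet those alive at fixation reportedly still keep out a blue viability dye, for reasons unknown.

My preservative would be the freezer, and my detector a crayfish. If I underrate what survives, I'll use fifteen donors where three might do, and never be able to separate an odd donor from an odd day.

Northern crayfish rinse can stay active for about a month at −20°C, even diluted to one donor per 10 L. Nobody knows why, other labs' results are mixed, and mine is another species, so I have only grounds for a pilot.

I'll pool rinse from three donors, 100 mL each, filter it and immediately freeze single-day portions. Then I'll compare thawed rinse with fresh, both diluted tenfold, and with water, giving 20 mL per tank. If both rinses slow the animals similarly, I'll thaw one portion daily, use it within 3.5 hours, and run water controls throughout to catch fading.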